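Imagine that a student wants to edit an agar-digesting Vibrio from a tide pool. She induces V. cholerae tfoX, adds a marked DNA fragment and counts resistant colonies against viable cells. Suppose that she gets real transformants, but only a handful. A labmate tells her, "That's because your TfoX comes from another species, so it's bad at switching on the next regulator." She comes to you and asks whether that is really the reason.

It is possible, but nobody has shown it. That next regulator, QstR, is needed along with TfoX. Borrowed TfoX might activate it poorly, or her strain might naturally make too little. Happily, the same experiment suits either explanation. She should induce tfoX and qstR together, from a plasmid such as pCS32, and compare that with tfoX alone in independent cultures, with no-DNA and strong-transformer controls. Where QstR is limiting, transformants per viable cell can climb over a hundredfold. If she sees a big rise, she should do her editing with both genes induced.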